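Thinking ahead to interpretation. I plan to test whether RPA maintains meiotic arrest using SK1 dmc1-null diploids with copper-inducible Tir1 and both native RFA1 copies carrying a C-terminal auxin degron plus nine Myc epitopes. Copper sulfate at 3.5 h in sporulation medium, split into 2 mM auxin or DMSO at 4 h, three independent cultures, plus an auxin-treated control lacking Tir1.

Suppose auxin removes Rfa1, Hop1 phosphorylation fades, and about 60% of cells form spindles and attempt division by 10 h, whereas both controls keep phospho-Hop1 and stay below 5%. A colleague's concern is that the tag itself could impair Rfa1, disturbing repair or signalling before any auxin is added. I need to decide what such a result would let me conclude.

A degron plus nine Myc epitopes could plausibly weaken Rfa1. To explain this result, however, the tag would have to compromise arrest without degradation. The DMSO culture carries the same tagged alleles and induced Tir1, yet retains phospho-Hop1 and stays below 5%. Any tag defect or basal degradation is therefore too small to release arrest, although subtle repair defects remain possible. The control lacking Tir1 likewise excludes auxin itself as the cause.

Depletion could also disrupt replication and prevent breaks from forming, so that arrest was never established. By 4 h, though, most cells in a well-synchronised SK1 culture have replicated and begun making breaks. A lagging minority is unlikely to account for 60%, and the fading of existing Hop1 phosphorylation indicates loss of an established signal.

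Finally, signalling might fade because the breaks were repaired. Efficient repair without both Dmc1 and RPA is unlikely, although a physical break assay would be needed to state that cells divide with broken chromosomes.

The result would support the conclusion that RPA is continuously required to maintain Hop1 phosphorylation and prophase arrest in dmc1-null cells, with about 60% escaping by 10 h after depletion. The tag concern does not undermine this. Loss of Mec1–Ddc2 recruitment to RPA-coated single-stranded DNA is the likeliest mechanism, though the experiment does not directly establish that step or show that the divisions succeed.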